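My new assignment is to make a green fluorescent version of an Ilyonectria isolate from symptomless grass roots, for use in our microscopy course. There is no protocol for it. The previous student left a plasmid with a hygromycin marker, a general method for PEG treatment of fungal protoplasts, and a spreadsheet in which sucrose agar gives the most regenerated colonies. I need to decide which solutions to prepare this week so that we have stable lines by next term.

I should start with 200 g/L mannitol in both the transformation buffer and the 40% PEG4000. In this genus, that choice can separate a useful plate from an empty one. The spreadsheet tempts me toward sucrose, but it only tells me what helps protoplasts regrow, and both sucrose and the customary sorbitol can nearly fail during transformation.

1. I will dissolve 20 g mannitol and 0.735 g CaCl₂·2H₂O with 5 mL of 1 M Tris-HCl, pH 8.0, in water to 100 mL, then use this to make the PEG. Being close to its solubility limit, it needs warmth and a crystal check.
2. Because this recipe has little testing behind it, I will also prepare sorbitol and sucrose versions and try all three at 20%, 40% and 60% PEG in triplicate. Comparing sugars at an unsuitable PEG strength could make them all look useless. Cells, DNA and agar will be identical throughout.
3. I will grow mycelium for 72 hours, since younger cultures release fewer protoplasts. Digestion takes 2–3 hours at 30 °C in 0.7 M NaCl with 10 mg/mL lysing enzyme and the essential 20 mg/mL driselase.
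4. I will combine 10 µg plasmid with 200 µL of protoplasts (2 × 10⁷/mL in buffer), ice them for half an hour, add 1 mL PEG gradually, and leave them another half hour.
5. The cells will rest overnight at 20 °C in TB3, made with 3 g casein hydrolysate, 3 g yeast extract and 220 g mannitol per litre. I will set them in TB3 agar with hygromycin at 10 µg/mL, then transfer colonies to 25 µg/mL.
6. I will adopt the condition yielding the most transformants, verifying lines by PCR and fluorescence beside untransformed fungus after six transfers.

Sucrose may still earn a place in the plates, which I can test separately afterwards.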